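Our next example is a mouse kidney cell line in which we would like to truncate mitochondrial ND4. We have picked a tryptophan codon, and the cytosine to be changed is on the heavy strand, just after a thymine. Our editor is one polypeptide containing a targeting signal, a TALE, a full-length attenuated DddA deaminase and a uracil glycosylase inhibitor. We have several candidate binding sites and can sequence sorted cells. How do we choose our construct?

Pick binding sites that place the cytosine within this editor's working window, and test them directly. You may remember that with a deaminase split at G1333, the placement of the halves influences which strand is edited, so the C-terminal half goes on the TALE recognizing the strand opposite the target. But look at our protein. It carries the whole deaminase on one TALE, so we have no halves to assign. Proceed as usual: transfect the candidates, sequence their mitochondrial genomes alongside untreated cells, and keep the one with good target editing and the fewest other changes.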